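A hasty reader of an RNA end-capture library counts every tagged fragment as the start of a transcript. Some actually derive from the primer, possibly because the copying enzyme treats its free end like an RNA's. A reaction that accepts a second target can give its byproducts the very mark used to recognize success.

**Worked case**

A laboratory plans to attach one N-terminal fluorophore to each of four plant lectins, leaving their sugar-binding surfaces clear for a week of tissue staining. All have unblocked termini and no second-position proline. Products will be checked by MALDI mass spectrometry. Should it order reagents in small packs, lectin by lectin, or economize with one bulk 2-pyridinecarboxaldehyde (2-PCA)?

Success here is also recognized by a mark, the mass of one dye. A stray site on the lectin corresponds to the primer's end, and would inflate the apparent N-terminal yield. A dye obstructing binding might then be read as scarce sugar. The primer can be capped, but the stray 2-PCA sites are unidentified, so that remedy does not transfer.

Small packs are better. Selectivity and stability vary with each protein–reagent combination, and 2-PCAs can leave durable adducts involving neither terminus nor lysine. Whether lectins do so needs testing. Try several 2-PCAs and another reagent class on each, recording spectra before and after 24 hours of dialysis. Persistent double labeling makes the single label suspect too, so digest and map it, or change reagent. Buy in bulk only after following the actual dye conjugates for a week at storage and staining temperatures.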